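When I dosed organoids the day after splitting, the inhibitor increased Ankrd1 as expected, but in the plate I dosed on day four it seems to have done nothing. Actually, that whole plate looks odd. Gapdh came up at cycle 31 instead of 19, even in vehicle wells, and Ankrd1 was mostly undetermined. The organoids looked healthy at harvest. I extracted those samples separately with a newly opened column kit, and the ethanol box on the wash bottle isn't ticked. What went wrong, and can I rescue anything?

Most likely the wash buffer never had its ethanol added, so your RNA washed off the columns. A 12-cycle shift in Gapdh means roughly 4,000-fold less template, which would put Ankrd1 below detection. This plate therefore tells you nothing about whether the inhibitor works on day four.

Ask whether anyone added ethanol without ticking the box, then measure the RNA, ideally by Qubit, alongside a good sample from the first plate. Almost no RNA points to the extraction. If the yield is normal, suspect a failed reverse transcription or carryover of guanidine or ethanol. Repeat the RT with that good RNA as a control and your samples neat and diluted 1:10. Earlier amplification after dilution means inhibition, which a cleanup should fix. Include some old cDNA to check the qPCR mix.

Rescue depends on what you kept. Frozen lysate, pellets or spare treated wells can be extracted with properly prepared buffer. If you happen to have the individual wash flow-throughs, the RNA may still be there, so try adding ethanol as in the kit's cleanup protocol and binding it to fresh columns. Re-eluting the used columns is unlikely to help, and I wouldn't trust concentrated or preamplified material from so little input.

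Otherwise, repeat the experiment. Use a fresh wash bottle, add the stated volume of 96 to 100% ethanol, and tick and date it. Check whether the kit's other wash buffer needs ethanol too, and test one spare well before committing real samples. Freeze half of each lysate at −80 °C as insurance.

I'd run day-one and day-four dosing from the same split, each with its own vehicle and the same exposure time, and extract everything together. Freshly split organoids tend to have higher YAP activity, so the responses could really differ. If Gapdh returns to about 19 and Ankrd1 still doesn't rise on day four, that is a result worth following up.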